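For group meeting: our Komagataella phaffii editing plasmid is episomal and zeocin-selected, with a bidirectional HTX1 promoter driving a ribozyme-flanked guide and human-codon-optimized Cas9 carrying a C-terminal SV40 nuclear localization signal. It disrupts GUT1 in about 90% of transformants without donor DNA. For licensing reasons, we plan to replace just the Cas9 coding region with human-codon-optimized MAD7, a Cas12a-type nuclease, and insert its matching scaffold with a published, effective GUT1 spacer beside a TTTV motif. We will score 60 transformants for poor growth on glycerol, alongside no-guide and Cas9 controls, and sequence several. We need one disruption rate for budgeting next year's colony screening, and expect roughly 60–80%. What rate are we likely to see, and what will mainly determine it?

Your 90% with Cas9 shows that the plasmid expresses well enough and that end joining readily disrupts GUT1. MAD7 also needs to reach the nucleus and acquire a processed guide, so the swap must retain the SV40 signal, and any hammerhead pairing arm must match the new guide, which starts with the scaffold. Even with both done correctly, one component has been carried over without validation. The SV40 signal is proven for Cas9, but its performance belongs to the whole fusion protein, and nothing you have measured shows that it supports MAD7. Since the spacer is effective and the repair machinery works, the supply of active nuclear enzyme is the main unknown.

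The direction and size of any effect are beyond prediction from these facts, and had to be measured experimentally. Human-codon MAD7 bearing SV40 typically produces hardly any disruptions in K. phaffii. Substituting the localization signal of the yeast's own Set7 protein usually improves it greatly, although results vary severalfold between codon optimizations. Support for this is thin beyond GUT1 in this kind of vector, and the reason is uncertain.

I therefore expect less than roughly 15%, meaning at most a handful of your 60 colonies, determined mainly by the signal paired with MAD7. At 5%, a 95% chance of finding one mutant requires about 59 colonies, against three at 70%, so the error would be expensive. Make a Set7 version and test it beside the SV40 construct with the same GUT1 guide before committing to any screening figure.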